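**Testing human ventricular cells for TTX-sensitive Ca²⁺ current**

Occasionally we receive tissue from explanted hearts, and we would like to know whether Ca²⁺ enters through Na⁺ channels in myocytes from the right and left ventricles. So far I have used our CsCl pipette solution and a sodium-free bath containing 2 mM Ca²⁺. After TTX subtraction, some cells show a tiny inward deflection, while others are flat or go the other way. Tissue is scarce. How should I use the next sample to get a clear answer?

**Best answer**

The usual approach is to block K⁺ channels with internal Cs⁺ and call whatever TTX removes Ca²⁺ current, but TTX also removes an outward flow of Cs⁺ through the Na⁺ channels themselves. What you obtain is:

I(before TTX) − I(during TTX) = inward Ca²⁺ current + outward Cs⁺ current.

A flat or outward trace can therefore conceal real Ca²⁺ entry. Spend the next sample on recordings with impermeant N-methyl-D-glucamine (NMDG⁺) inside.

Prepare the pipette solution ahead of time from 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA. Reaching pH 7.3 takes almost one mole of HCl per mole of NMDG. Correct excess acid with Tris base, and keep cesium, potassium and sodium out of every ingredient. For the bath, combine 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, adjusting to pH 7.4 with HCl. Measure both osmolalities and leave the pipette's slightly lower. Use these same solutions for both ventricles.

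On the day, let each cell dialyze at a holding potential of −100 mV. Collect steps spaced 5 mV apart from −90 to −25 mV, a range that limits L-type contamination. Collect them again in 10 µM TTX or more, subtract, and convert to pA/pF.

Judge each cell before comparing the full averaged curves. If the difference is still outward or reverses at a negative voltage, suspect leftover permeant cations or drift, wait longer, and check stability. Make sure that an inward signal goes away at a −50 mV holding potential and remains in 100 µM Ni²⁺ and 1 µM verapamil.

Masking is plausible in human myocytes, but the direct support comes from limited mouse data at room temperature. If the yield allows, alternate Cs⁺ and NMDG⁺ pipettes within one isolation to test it yourself.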